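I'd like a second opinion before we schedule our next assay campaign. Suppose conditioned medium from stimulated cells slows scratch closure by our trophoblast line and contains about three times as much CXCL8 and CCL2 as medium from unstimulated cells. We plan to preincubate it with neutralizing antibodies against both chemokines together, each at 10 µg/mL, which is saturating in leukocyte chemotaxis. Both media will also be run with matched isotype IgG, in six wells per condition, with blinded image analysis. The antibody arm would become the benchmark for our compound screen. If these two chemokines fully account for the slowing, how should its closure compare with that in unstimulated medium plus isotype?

The tempting prediction is that neutralization returns closure to the unstimulated level. Matched isotypes cover nonspecific IgG effects, and replication with blinded analysis should handle scoring noise. Incomplete neutralization is possible in a different assay, but a dose that saturates in chemotaxis makes it a lesser concern.

What saturation actually does bothers me more. Unstimulated medium already contains a third as much of each chemokine, and trophoblast cells can secrete both themselves. The antibodies will remove the stimulated excess along with that baseline and whatever accessible chemokine the cells release during the assay. The comparison is therefore between almost no signaling and normal signaling, and these need not give the same closure.

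Which way would they differ? If the chemokines inhibited migration at every concentration, removing them would make closure faster than the control. But CXCL8 in particular generally supports trophoblast migration, and chemokine responses are often bell-shaped. If a threefold excess slows these cells, the baseline level may well be near a useful optimum. Saturating antibodies could then carry the cells from too much signal to too little, leaving closure slow even though these two chemokines explain the whole effect.

I therefore would not expect a clean return to control. My best estimate is that closure will remain slower than in unstimulated medium plus isotype, possibly with little apparent rescue. I am only moderately confident of that direction, but quite sure that equality is not required by the hypothesis.

Before adopting this benchmark, I would add unstimulated medium with both antibodies. If the chemokines fully account for the slowing, the two neutralized media should match each other, wherever they fall. I would also titrate the antibodies in stimulated medium and benchmark the screen against a dose that restores baseline closure, if one does.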